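A microbiologist naturally assumes that one gel band means one plasmid. Yet a large circular plasmid, once opened by a nuclease, can run exactly where a linear plasmid of similar length does, and the count comes out short.

Likewise, in selections for self-cutting DNA, salt can fold intact strands so tightly that they keep pace with the shorter, cut product. Molecules that never reacted are scored as catalysts. Neither gel can distinguish things that travel equally far.

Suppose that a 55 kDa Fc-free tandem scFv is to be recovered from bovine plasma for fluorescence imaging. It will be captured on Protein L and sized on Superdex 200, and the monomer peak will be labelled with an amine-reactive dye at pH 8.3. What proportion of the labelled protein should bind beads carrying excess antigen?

The peak, like those bands, certifies only mobility, and will conceal any companion of similar size. Since the dye labels companions too, expect less binding than a pure fragment would give, and a temptation to blame the labelling.

Protein L is described as ignoring bovine immunoglobulin, but its plasma eluates can include IgG, albumin–product complexes and kappa chains of about 50 kDa that coelute with monomer.

Before sizing, therefore, run the eluate through Protein G in PBS, pH 7.2. Collect the flow-through, because IgG is retained and a fragment without Fc is not. Kappa chains may remain, so compare 500 ng of each sized fraction, reduced and nonreduced, by silver staining. Label the fractions with least material shifting from 50 to 25 kDa, omitting the albumin-bearing dimer shoulder.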